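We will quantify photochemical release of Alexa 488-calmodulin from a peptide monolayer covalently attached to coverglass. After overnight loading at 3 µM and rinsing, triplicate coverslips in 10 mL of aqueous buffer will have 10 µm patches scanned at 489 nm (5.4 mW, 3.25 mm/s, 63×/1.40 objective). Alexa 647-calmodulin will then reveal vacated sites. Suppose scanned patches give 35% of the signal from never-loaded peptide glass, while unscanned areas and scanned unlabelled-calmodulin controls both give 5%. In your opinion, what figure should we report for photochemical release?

Focusing 5.4 mW through a 1.40 NA objective gives a few megawatts per square centimetre, which raises the possibility that the absorbing dye simply heats the complex apart. The unlabelled control cannot exclude this, because it lacks the absorber.

A protein monolayer, however, captures very little light. At roughly 10¹² dyes per square centimetre, it absorbs about 0.03% of the beam, or one to two microwatts, and less once the dye saturates. Conducted into water and glass from a spot about 0.2 µm in radius, that gives a rise of roughly one degree at most, lasting around 0.1 ms per pass. Thermal release on that timescale would need tens of degrees, so heating cannot account for the signal.

The matching 5% controls establish the baseline and show that scanning does not vacate sites without the dye. The available range therefore runs from 5% to 100%, and the released fraction is (35 − 5)/(100 − 5). Report about 32% photochemical release, measured as sites reopened for binding, with the spread across the three coverslips.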